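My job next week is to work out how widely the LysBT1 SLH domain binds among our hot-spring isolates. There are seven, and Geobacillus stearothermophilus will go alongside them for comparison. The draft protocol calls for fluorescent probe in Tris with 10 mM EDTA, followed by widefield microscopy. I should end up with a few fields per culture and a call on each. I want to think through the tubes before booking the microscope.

That draft would make my comparison strain look like a non-binder. G. stearothermophilus takes up this label at its surface when untreated, but stays dark in 10 mM EDTA. Being Gram-positive is evidently no protection, so every isolate needs an EDTA-free partner tube.

I'll harvest in exponential phase, wash and divide. The incubation is one hour at 37°C with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA. Then I wash twice and hold the exposure fixed. I need the free tag and the native host too, though the host labels either way and can't warn me about the buffer. Anything bright only when untreated goes down as EDTA-sensitive binding.

Can I count on the extra tube? I can for G. stearothermophilus, where omitting EDTA is known to reveal labeling. For the isolates there's no guarantee, as their response is unsettled, and some might label only with treatment. That is a reason to keep both tubes. I'll book enough time to image all eight cultures both ways.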